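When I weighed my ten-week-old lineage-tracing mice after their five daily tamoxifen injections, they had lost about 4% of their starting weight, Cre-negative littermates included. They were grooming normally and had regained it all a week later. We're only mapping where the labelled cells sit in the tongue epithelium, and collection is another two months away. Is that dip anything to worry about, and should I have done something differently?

No, that dip is nothing to worry about, and you didn't need to do anything differently. Losing around 4% is common during five days of tamoxifen, which reduces appetite, with the oil and daily handling contributing. The same loss in Cre-negative littermates points to the dosing rather than Cre activity, and normal grooming with full recovery is what you'd hope to see.

It shouldn't affect your map either. Tongue epithelium turns over in roughly a week or two, so it will have renewed several times by collection. That also means you'll be seeing long-lived labelled progenitors and their descendants. If you also want their starting positions, collect a few mice two or three days after the last dose in a future cohort.

For the next round, I'd keep the same regimen, with a little routine care:

- Weigh daily during dosing and once or twice the following week.
- Offer moistened chow on the cage floor if weights start slipping.
- Pause and speak to the vet if loss approaches 10%, keeps going after dosing, or comes with hunching or a swollen abdomen, following your protocol's limits if they are stricter.

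For these mice, just note the weights in your records, return to normal monitoring and collect as planned.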